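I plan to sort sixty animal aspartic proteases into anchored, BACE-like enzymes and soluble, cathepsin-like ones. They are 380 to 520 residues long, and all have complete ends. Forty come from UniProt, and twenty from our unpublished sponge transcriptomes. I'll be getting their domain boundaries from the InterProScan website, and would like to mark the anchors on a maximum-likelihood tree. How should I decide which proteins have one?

Your set mixes inputs that the server already knows with inputs that it has never seen. A service can save time by returning a stored answer for anything it recognises. If that store leaves out one analysis, familiar inputs come back with a blank where new ones get a result, and the two reports look equally finished.

Here the familiar inputs are your forty UniProt proteins, and the vulnerable analysis is helix prediction. They could all look soluble while the sponge proteins keep their anchors, and your tree would show gains or losses that never happened.

Around 2013, online InterProScan could silently omit transmembrane predictions for exact UniProt matches, and changing one residue brought them back. Licensing was the reported reason, and the stored matches probably excluded TMHMM. Your version may differ, but a missing helix is no evidence of solubility until you know that the predictor ran.

So use InterProScan for the domains, and run TMHMM and SignalP directly on all sixty original sequences. Count a C-terminal helix beyond the peptidase domain as support for an anchor, and check any N-terminal helix against SignalP, since it may be a signal peptide. Mark a tip "predicted soluble" only when the direct run finds no anchor.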